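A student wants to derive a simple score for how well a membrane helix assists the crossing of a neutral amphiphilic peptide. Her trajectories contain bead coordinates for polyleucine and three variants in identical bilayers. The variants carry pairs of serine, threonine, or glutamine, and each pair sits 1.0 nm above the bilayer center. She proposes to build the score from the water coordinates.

Water entry reflects both a buried residue's polarity and its depth. When depth varies, hydration misses the dry tail depletion through which midplane residues ease crossing, so central tails need counting too. Her pairs share one depth, leaving polarity to drive both hydration and assistance. Water therefore serves as the score. Define W as the mean water count within 2.5 nm of the helix laterally and 2.0 nm of the center vertically, and rank by W(variant) − W(polyleucine). Evidence across labs is mixed, so she should verify the order against calculated barriers.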